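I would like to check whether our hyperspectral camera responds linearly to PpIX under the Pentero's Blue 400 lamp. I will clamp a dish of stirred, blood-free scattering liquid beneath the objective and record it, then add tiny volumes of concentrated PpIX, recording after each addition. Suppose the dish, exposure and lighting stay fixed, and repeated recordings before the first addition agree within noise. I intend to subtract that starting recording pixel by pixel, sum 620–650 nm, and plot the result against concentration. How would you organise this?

A spectrum recorded under a surgical microscope's filtered lamp contains a background as well as PpIX, and between 600 and 720 nm that background can rise even though tissue autofluorescence falls. This matters in a surgical field, where the background has to be estimated from the same spectrum as the signal. There you would fit a slope of either sign and judge each pixel by its own uncertainty.

You, however, will have a stable PpIX-free recording of the very same pixels in the very same liquid. Subtracting it removes the background whatever its tilt or origin, and you assume nothing about its shape. The liquid is also uniform and contains no blood to shift the detection limit from place to place. Your usual analysis is right.

1. Let the lamp warm up, and choose an exposure that will not saturate at your highest concentration.
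2. Record several starting images and average them. Keep a few additional ones aside to measure the scatter at zero concentration.
3. Add each portion of stock, mix thoroughly, and record without moving the dish. Keep the total added volume negligible, so that the scattering and liquid level stay the same.
4. Close the shutter between recordings to limit photobleaching.
5. Subtract the averaged starting spectrum from each pixel, and sum the difference from 620 to 650 nm.
6. Average those sums over one fixed central region. Treat the spare starting images identically, and use their standard deviation as the noise of a zero reading.
7. Repeat the series with fresh liquid and its own starting images, plot signal against added concentration, and fit a straight line.

Report the concentration range over which the residuals show no systematic curvature as the linear range for this liquid and setup.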